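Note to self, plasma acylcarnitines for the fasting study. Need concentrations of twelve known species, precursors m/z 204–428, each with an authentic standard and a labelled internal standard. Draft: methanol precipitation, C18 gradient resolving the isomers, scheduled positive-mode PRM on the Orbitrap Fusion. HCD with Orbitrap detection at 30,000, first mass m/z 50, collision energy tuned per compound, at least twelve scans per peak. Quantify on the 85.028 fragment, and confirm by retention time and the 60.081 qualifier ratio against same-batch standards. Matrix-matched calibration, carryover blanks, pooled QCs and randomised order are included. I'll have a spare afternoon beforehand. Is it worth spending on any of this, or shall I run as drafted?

Both fragments are small, so my first concern is whether the instrument will see them. Resonant ion-trap CID would lose them below its low-mass cutoff for many of these precursors, but this is HCD, where that restriction doesn't apply. A first mass of 50 is within the Fusion's range, and a scan reaching just beyond 428 spans less than a factor of nine, which is reasonable for transmitting the fragments into the Orbitrap.

Then there is speed. Twelve analytes and their labelled partners make twenty-four targets. At 30,000 resolution I can expect roughly ten scans a second with moderate fill times, so running everything together could undersample narrow peaks. Scheduling leaves only a few active at once, however, and the draft already requires twelve scans per peak.

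The 85.028 fragment is common to acylcarnitines, and 60.081 is protonated trimethylamine, so neither identifies an isomer on its own. They don't need to, because the gradient resolves the isomers and authentic standards establish their retention times. A labelled standard may give the same 85 fragment as its analyte, but their precursors are isolated separately. The qualifier may be weak for some species, and its ratio will depend on collision energy, but comparison with same-batch standards under the same settings accounts for those compound differences.

Methanol precipitation leaves phospholipids that could suppress the late-eluting species, and fasting could change that background. That would worry me with a single surrogate standard. Here each compound has a labelled partner eluting with it or very close by, which tracks both recovery and suppression, alongside matrix-matched calibration. Sticky long-chain species will show up in the carryover blanks, pooled QCs will reveal drift, and randomisation keeps that drift from systematically following fasting status.

I can't identify a remaining question that an afternoon of extra injections would answer better than the controls already in the batch. I'll run it as drafted and keep the afternoon for something else.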